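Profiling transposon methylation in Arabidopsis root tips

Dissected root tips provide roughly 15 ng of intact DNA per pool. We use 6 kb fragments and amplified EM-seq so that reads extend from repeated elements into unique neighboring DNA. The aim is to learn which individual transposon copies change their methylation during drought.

Use two-thirds formamide at 80 °C to denature these libraries before deamination. The default of 20% at 85 °C produces less library from scarce, long DNA. Heat damage is the likely reason, as a single break between adapters disables a template.

1. Recover all the protected, bead-purified DNA in 6.6 µL and add 13.4 µL formamide. The solvent lowers the melting temperature enough to more than offset the cooler incubation.
2. Give the tube 10 minutes at 80 °C and chill it promptly, because APOBEC needs single strands.
3. Bring it directly to 100 µL with deamination reagents. The enzyme copes with this much formamide, making solvent removal unnecessary.
4. Once deamination ends, purify, amplify with a long-range polymerase that accepts uracil, and remove short products, which seldom span a transposon.
5. Measure conversion with an unmethylated spike-in, because plants have real non-CpG methylation.

The supporting evidence is limited and comes from human DNA. Before committing valuable pools, run one split extract under both conditions with identical cycle numbers, comparing yield and depth-matched duplication. Already degraded extracts will not be rescued.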